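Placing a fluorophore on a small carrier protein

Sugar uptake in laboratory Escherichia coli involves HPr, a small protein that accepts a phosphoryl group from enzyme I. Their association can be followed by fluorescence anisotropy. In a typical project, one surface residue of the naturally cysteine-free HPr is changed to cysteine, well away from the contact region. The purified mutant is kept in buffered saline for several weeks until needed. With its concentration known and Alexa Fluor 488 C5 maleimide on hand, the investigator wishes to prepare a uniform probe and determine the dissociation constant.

Maleimides are selective for thiols only in the sense that they react with them much faster than with amines. If storage has joined the cysteines into intermolecular disulfides, the fast reaction is blocked and the slow one continues. Adding TCEP on trust is inadequate, because some of these dimers persist in it and need about 10 mM DTT. Extended labeling then produces a lysine-modified mixture that may bind its partner convincingly.

**Demonstrating reduction.** This is the decisive step. Incubate a small portion for 30 minutes at room temperature in 10 mM DTT and compare it with the stock by nonreducing SDS-PAGE. Dimer migrates at about twice the monomer mass. Alter the dose or duration until it has essentially vanished, and treat the main batch the same way. Resistance to TCEP rests on limited evidence and is not a general rule, so that reagent is acceptable if it passes the same test. Every new mutant requires its own gel, and proteins that depend on native disulfides may need milder treatment.

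**Coupling.** DTT is itself a thiol and must be removed by thorough desalting. Without pausing, add five moles of dye per mole of protein, react near pH 7.4 for two hours at room temperature, and separate off the free dye. A parallel reaction with unmodified HPr should yield negligible labeling.

**Counting dyes.** The molar dye concentration is A493/(72,000 × l), with l in centimeters, and should approximately match the protein concentration. The remedy for a poor yield is better reduction or more complete DTT removal, since harsher labeling favors amines. Fluorescence in a DTT-cleavable dimer reveals such side reactions, because its cysteines were already occupied.

**Locating dyes.** Neither absorbance nor intact mass identifies the modified residue. Digest the conjugate with trypsin and sequence the peptides by tandem mass spectrometry, permitting additions of 698.099 Da and, for the hydrolyzed adduct, 716.110 Da at cysteine, lysine and the amino terminus. The probe is ready for titration when the label is confined to the cysteine.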